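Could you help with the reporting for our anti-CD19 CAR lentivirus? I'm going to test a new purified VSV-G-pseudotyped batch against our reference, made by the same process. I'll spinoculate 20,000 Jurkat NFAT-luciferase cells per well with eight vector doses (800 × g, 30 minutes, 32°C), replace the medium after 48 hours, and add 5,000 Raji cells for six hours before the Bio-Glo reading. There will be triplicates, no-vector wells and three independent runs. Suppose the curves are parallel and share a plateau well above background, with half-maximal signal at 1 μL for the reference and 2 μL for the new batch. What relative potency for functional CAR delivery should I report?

Relative potency comes from the horizontal shift between the curves, provided that both batches produce signal in the same way. One possible limit is the supply of targets. After 48 hours, 20,000 Jurkat cells will have become roughly 60,000 to 80,000, against only 5,000 Raji cells. Target contacts may therefore set the plateau before transduction is complete. This prevents reading half-maximal light as 50% transduction, but the same ceiling applies to both batches and cancels from the dose ratio.

Another possibility is signal from CAR protein carried in with the particles. Such protein is diluted by division and turned over during the two days, whereas reverse transcription and integration take roughly a day and leave time for substantial new expression. Carryover would have to supply much of the signal, and differ between batches, to distort a twofold shift. That is unlikely with purified lots from the same process, parallel curves and a shared plateau. Six hours is also sufficient for NFAT-driven luciferase to accumulate.

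The relative potency to report is 1 μL divided by 2 μL, which is 0.50, or 50% of the reference per unit volume. It should be given as the geometric mean of the three runs, with a 95% confidence interval from fits sharing slope and asymptotes. The new batch needs twice the volume for equivalent functional CAR delivery in this assay. Distinguishing fewer particles from lower activity per particle would require a physical titre, but the reported figure does not depend on that.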